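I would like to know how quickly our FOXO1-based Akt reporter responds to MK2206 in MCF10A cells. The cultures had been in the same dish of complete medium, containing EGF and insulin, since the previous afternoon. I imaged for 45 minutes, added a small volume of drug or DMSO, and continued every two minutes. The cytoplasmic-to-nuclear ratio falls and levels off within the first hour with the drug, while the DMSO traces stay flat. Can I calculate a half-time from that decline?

A FOXO1 reporter's location reflects Akt activity as long as Akt is what drives its export. That condition is not fully met for about an hour after starved MCF10A cells suddenly receive EGF plus insulin, when other kinases probably contribute. Your cells had been in unchanged complete medium since the day before, so you triggered no such burst. Go ahead and use the decline from its first frame.

1. For each cell, take the median ratio over the 45 minutes before addition as R_start.
2. Take the median over the final low plateau as R_end.
3. Find when the trace crosses (R_start + R_end)/2, interpolating between frames and counting from drug addition.
4. Report the median half-time and its spread for each independent experiment.

Omit cells that enter mitosis during or shortly after the measurement, since shape changes distort the ratio. Show the flat DMSO traces alongside, as they argue against a pipetting or solvent effect.

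Describe the result as the reporter's response half-time. It includes drug entry, dephosphorylation and nuclear import as well as the loss of Akt activity.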